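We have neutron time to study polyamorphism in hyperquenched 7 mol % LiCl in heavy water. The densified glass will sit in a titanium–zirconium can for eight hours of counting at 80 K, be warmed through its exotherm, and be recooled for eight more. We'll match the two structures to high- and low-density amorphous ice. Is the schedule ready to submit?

All your counting falls on either side of the event you want to identify. Similar structures can be connected by an abrupt conversion or by a slow release of compaction, so a good match leaves the mechanism open.

In ordinary water, this much LiCl can produce a water-like shift apparently by relaxation alone, probably because molecular motion resumes near water's transition temperature. You risk calling that polyamorphism. Heavy water may differ, and the literature is divided, so test your own glass.

First run calorimetry on a pressure-annealed portion: heat just past the exotherm, anneal around 128 K for 30 minutes, cool and rescan. Look for a distinct, lower glass transition in the dense state, because a large one after expansion is ambiguous. One large transition shared by both states and a concentrated reference suggests relaxation. Then revise the schedule to include short patterns every 2 K, and require the two methods to concur.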